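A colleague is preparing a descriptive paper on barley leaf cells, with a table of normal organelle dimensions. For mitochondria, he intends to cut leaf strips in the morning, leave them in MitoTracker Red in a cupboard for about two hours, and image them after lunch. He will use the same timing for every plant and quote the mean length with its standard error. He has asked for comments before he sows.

The two hours that cut tissue spends in staining solution are what stand out. Halved Arabidopsis leaves held that long in a nominal 300 µM MitoTracker Red, dark and still, give longer mitochondria than unstained reporter leaves. This has not been established for barley, but a table of normal dimensions needs it ruled out. Uniform timing and a small standard error cannot do that, as every strip could be shifted alike.

I recommend obtaining barley with a fluorescent mitochondrial reporter and imaging unstained strips in under four minutes from cutting, with no soak.

To retain the dye, he should test it on matched reporter plants, comparing fresh strips, stained strips and strips soaked identically without dye. Measurement should be blind, using the dye signal in stained strips and the reporter elsewhere. The deciding comparison is stained against fresh, which must exclude any difference large enough to matter for his table. The soaked control only guides what to adjust before retesting.

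He should fill in the length entry from fresh reporter tissue unless his stain passes.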